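# Source Fst can say almost nothing about expected local ancestry accuracy, and Rst is a better guide

When MOSAIC infers unobserved admixture sources from present-day donor panels, it is natural to expect more divergent sources to give better local ancestry calls. Across real human SNP fits, however, source Fst is essentially uncorrelated with expected accuracy. Rst, which measures how differently the panels relate to the two sources, tracks it better, explaining about a tenth of its variance. The lowest-Rst fits can also give much younger dates than GLOBETROTTER, despite narrow intervals.

In simulations, closer donors improve accuracy even when source divergence is fixed, and low Rst marks fits with poor surrogate panels rather than old admixture. Panels equally related to both sources may explain why Fst predicts poorly in real populations, but this isn't established, and low Rst could instead reflect sources blurred by a poor fit.

Report Rst alongside expected accuracy and source Fst:

1. Reconstruct partial source genomes by assigning segments to their most probable ancestry. Set aside fits with almost no minor ancestry, where Fst estimation breaks down.

2. Estimate Fst between the sources, and between each source and every panel. The Weir–Cockerham estimator works, using site-specific counts and summing numerators and denominators before dividing.

3. For sources a and b, with F denoting Fst, average over panels p:

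   Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

4. Calculate expected accuracy from haploid ancestry probabilities X at G positions, then average over ancestries:

   E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

   Expected accuracy tracks true accuracy but overestimates it, by an amount that varies with Rst.

5. For low-Rst fits, check whether one panel is closest to both sources, compare dates with another method, and consider fewer sources. Simulate your fitted event with the sources withheld, and see whether Rst and true accuracy fall together with poorer donors. If the panels are implicated, try closer donors first.

Rst has no established cutoff. It flags hard cases in simulations, but its advantage over Fst isn't established for true accuracy, or for other methods or species. It is still the place to start in similar donor-based analyses. The usual expectation holds for simulated Yoruba–French admixture, which is easier to resolve than the less divergent Pathan–Mongola mixture, although their panels also differ.

When deciding whether to trust a real fit, use Rst with E[r²], and do not accept it on high source Fst alone.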